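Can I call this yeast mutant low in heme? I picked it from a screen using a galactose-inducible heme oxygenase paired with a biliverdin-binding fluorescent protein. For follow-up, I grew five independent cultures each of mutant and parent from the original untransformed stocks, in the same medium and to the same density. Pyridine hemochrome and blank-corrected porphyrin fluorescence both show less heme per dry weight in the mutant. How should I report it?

Yes, report it as lower in heme under those growth conditions, with the usual estimate of uncertainty.

Hits from this kind of screen become doubtful when the confirming assays also use cells carrying the reporter. The oxygenase consumes heme and may be made without inducer, which can distort or even invert a difference between strains. Your follow-up cultures came from untransformed stocks, so the construct cannot have affected them. You already have the comparison that measures the mutation's own effect.

Treat each independent culture as one observation, averaging any technical repeats first. Take the natural log of heme per dry weight, subtract the parent mean from the mutant mean, and calculate a Welch 95% confidence interval for that difference. Exponentiate the estimate and its limits to get the mutant-to-parent ratio and its interval. An interval wholly below one supports your statement.

Do this separately for the two assays and plot the individual cultures. In the methods, give the medium and harvest density, and explain that the screen identified the candidate while untransformed cells supplied the measurements.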